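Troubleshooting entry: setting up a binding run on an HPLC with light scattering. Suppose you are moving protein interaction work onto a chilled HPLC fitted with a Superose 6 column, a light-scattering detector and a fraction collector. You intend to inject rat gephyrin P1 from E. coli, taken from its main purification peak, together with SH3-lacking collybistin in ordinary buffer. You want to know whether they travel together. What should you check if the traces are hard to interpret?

Check which gephyrin fractions you loaded. The main trimer peak, at about 315 kDa apparent mass, gives no detectable complex with this collybistin without lipid. Changing the detector does not change what survives the column, so two separate peaks cannot rule out binding.

Go back to the preparative run and collect the higher oligomers, near 1.2 MDa. They are easily mistaken for aggregate, but they assemble with collybistin. Mix 1.5 nmol of each protein in 90 µL, leave on ice for 30 minutes, and separate at 4°C.

If only trimers remain, add 1.5 nmol of Folch fraction I brain lipids in dodecyl maltoside (DDM) micelles, with 0.01% DDM in the running buffer. Detergent alone will not help.

Look for the complex in the void, whose position gives no true mass, and confirm both proteins on a gel. Inject each alone under matching conditions, because Folch shifts collybistin's elution. If either gives a comparable void peak, deal with aggregation first. Otherwise, use higher oligomers plus Folch for the strongest signal.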